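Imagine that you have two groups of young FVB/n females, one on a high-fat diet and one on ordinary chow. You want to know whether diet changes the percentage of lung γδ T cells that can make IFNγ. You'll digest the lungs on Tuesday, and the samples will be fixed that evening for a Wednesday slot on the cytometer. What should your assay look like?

Some of you will hesitate at the strain, and there is a setting where you should. When people need living IFNγ-biased cells, they pick a surface marker to stand in for the cytokine. NK1.1 serves that purpose in C57BL/6J, but in FVB/n lung it leans toward the CD27⁻, IL-17-biased population, so sorting on it would probably mislead them.

Now look at what happens on Tuesday evening. Your cells get fixed. Nothing has to survive, so you can look inside them for IFNγ itself, and that works in either strain.

So do the ordinary thing. Incubate the fresh suspension with PMA, ionomycin and brefeldin A for three hours, holding back an unstimulated portion to show background. Add a viability dye and antibodies to CD3 and TCRδ. Then fix, permeabilize and stain for IFNγ. On Wednesday, gate the γδ T cells that excluded the dye and ask what percentage are cytokine positive. That gives you one number per mouse, with no surface stand-in to validate. Run the standard intracellular stain and compare your diets.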